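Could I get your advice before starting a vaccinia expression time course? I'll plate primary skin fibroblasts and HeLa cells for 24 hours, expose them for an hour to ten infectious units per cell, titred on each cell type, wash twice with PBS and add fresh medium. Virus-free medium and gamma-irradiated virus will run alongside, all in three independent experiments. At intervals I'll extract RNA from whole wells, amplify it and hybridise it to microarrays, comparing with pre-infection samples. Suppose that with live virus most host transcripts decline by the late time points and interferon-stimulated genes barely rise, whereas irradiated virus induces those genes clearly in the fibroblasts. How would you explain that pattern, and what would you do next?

Since you're pooling whole wells, I first wonder whether uninfected cells could be blurring the picture. At ten infectious units per cell, though, the Poisson estimate for escape is about 0.005%, and you've titred on each cell type. Even a few percent would barely matter, and a large uninfected population would hold host transcripts up, whereas yours fall. So this is the infected cells' response.

The broad decline fits vaccinia host shutoff, in which the decapping enzymes D9 and D10 speed mRNA decay and host transcription falls. Irradiated virus shows that the fibroblasts can sense the inoculum and respond, and your mock accounts for the handling. Live virus can also make antagonists such as E3 and B18, which heavily damaged genomes express poorly. A weaker HeLa response would fit their often blunted innate sensing.

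I'd next confirm key transcripts by spike-in-normalised RT-qPCR, then challenge infected fibroblasts with poly(I:C) or interferon and measure IRF3 and STAT1 phosphorylation to locate the block. My explanation is that live vaccinia shuts down host expression and actively suppresses the interferon response.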